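A lymph vessel taken from a rat's diaphragm goes on pulsing in a warm bath. Swap some of the bath's glucose for sorbitol, keeping the total concentration of solutes unchanged, and the pulse slows. Sorbitol was meant as mere padding, but the tissue may be metabolising it.

Biochemists who weigh proteins as they assemble iron-sulfur clusters have their own troublesome padding. The ammonium acetate that carries the reaction into the mass spectrometer also holds it back, possibly by tying up iron. Each substance is picked for a physical convenience, then used so liberally that its chemistry shows.

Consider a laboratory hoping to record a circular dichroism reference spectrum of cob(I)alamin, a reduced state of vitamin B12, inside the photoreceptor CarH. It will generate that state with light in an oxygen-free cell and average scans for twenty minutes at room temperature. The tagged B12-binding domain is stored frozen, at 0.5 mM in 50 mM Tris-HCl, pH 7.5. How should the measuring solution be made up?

The easy choice is to carry on with the storage liquid, making another plentiful convenience part of the experiment. Tris would then be this laboratory's sorbitol or acetate. The analogy only raises the suspicion, and what actually happens is an acceleration: CarH's Co(I) changes to Co(II) more quickly in Tris than in phosphate, by a route not yet identified. The averaged spectrum would blend two states and be published as one.

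Make the sample in 50 mM sodium phosphate plus 100 mM NaCl at pH 7.5, removing the Tris by thorough exchange. Beforehand, watch the Co(I) band at 388 nm in each buffer, keeping acidity, ionic strength, temperature, degassing and lighting alike. Phosphate slows the loss without being guaranteed to stop it, so average only the scans taken before that band appreciably falls.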